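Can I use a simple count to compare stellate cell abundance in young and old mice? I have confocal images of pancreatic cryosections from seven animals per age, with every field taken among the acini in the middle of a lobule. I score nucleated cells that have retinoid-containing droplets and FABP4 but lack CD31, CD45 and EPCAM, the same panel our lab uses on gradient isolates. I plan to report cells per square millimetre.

Yes, your count is suitable. That panel can mislead in gradient isolates, because digesting the whole organ releases surface mesothelial cells that pass as stellate cells. Your sections keep cells in place, and every field lies within a lobule, away from the mesothelial covering. You therefore need no extra marker to exclude it.

Score the images blind to age with fixed thresholds, and divide each animal's total count by its imaged tissue area. Compare the groups using one value per mouse, and report the difference with a confidence interval.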